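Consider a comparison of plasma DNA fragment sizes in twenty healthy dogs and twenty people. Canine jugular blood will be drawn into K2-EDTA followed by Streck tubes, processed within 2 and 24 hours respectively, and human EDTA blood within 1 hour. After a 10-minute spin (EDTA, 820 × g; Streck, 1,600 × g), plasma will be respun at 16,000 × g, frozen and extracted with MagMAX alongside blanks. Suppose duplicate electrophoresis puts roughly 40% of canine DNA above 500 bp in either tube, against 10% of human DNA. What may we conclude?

Long DNA is what broken blood cells release, so the question is whether the canine samples had more opportunity to acquire it. To turn 10% long DNA into 40% with the short DNA unchanged, you would need six times as much long material. At a few nanograms per millilitre, that is roughly a few hundred lysed cells per millilitre, so handling deserves a look.

The dogs' EDTA blood waits up to an hour longer than the human blood. However, leukocytes generally remain intact in EDTA for several hours, and those samples get identical spins, including a second one that removes residual cells. The Streck samples also give the same answer despite having a stabilizer, a different wait and a harder first spin. Leakage during processing would be unlikely to match across those conditions.

Draw order is also fixed, so the first tube could collect puncture debris and the second could receive some additive. But debris should mainly affect the first tube, and a trace of EDTA should do little in a Streck tube, which already contains it. Two separate artifacts would have to be both large and about equal to explain your result.

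The tubes' agreement cannot test what they share, particularly jugular collection, whereas the people are presumably sampled from the arm. Still, a clean draw from a large vein is gentle on cells, and circulating DNA survives many circuits of the body, so a sixfold difference between veins is improbable. Extraction and sizing are common to both species, and clean blanks would exclude reagent DNA.

You can reasonably conclude that these healthy dogs have a substantially larger share of long plasma DNA than these people, about fourfold by this method, and that tube choice or draw order is unlikely to explain it. That doesn't identify its cellular source or establish a higher total concentration, but it does mean that human size thresholds for flagging cellular contamination shouldn't be applied unchanged to dogs.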